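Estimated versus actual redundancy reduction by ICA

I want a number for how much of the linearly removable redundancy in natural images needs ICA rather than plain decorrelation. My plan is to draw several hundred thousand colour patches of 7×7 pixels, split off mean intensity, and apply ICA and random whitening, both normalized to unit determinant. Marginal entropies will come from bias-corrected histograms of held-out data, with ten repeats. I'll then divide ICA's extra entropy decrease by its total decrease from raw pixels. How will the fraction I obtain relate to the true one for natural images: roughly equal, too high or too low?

Because both transforms have unit determinant, the joint entropy cancels, so differences in summed marginal entropy measure redundancy removed exactly. With several hundred thousand patches, histogram errors should be small beside the gap you are measuring. Just evaluate the pixel baseline and both transforms in the same space, treating mean intensity consistently.

Patch size deserves a thought, since a 7×7 window makes even random filters local and might hide some of ICA's advantage. Larger patches would let random filters mix more distant structure, making their outputs somewhat more Gaussian. However, they already mix nearly 150 dimensions, and ICA's filters are mostly compact, so the gap per dimension should grow slowly. Larger patches also expose more second-order correlation, which enlarges your denominator. Decorrelating neighbouring pixels and colour channels removes, roughly, several bits per dimension, whereas ICA adds perhaps a tenth of a bit. That gain would have to grow severalfold to change the picture, which is unlikely.

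The choice of baseline also affects the meaning. Random whitening measures what decorrelation achieves without a favourable rotation, which suits your question. PCA or symmetric whitening will pick up some of ICA's gain incidentally, so your fraction would overstate ICA's advantage over those particular transforms. They are cheap to add if that comparison interests you.

I expect your fraction to be roughly equal to the true one, probably a few percent. Go ahead, and report it as ICA's gain over generic whitening for your colour image set and patch size.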